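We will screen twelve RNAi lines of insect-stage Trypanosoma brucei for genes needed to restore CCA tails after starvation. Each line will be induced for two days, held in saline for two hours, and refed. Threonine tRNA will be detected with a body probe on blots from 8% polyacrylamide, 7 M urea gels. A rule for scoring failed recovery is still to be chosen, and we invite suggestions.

The scoring rule will have to distinguish two versions of one folded molecule that differ by only about 4% in length. I would not base it on size alone. Denaturants can leave stable hairpins standing, and with so little difference in length, conformation may determine which version travels farther.

In this screen, a rule that treated the faster band as tailless would score recovered lines as defective. The real hits, which retain the slower band, would be passed over.

The proposal should state that, on this gel, threonine tRNA without its three terminal nucleotides runs above the intact form. The reason is not established, although folding could account for it. Validate the assignment by 3′ ends in the parental line first. In deacylated RNA, ligation with a splint specific for complete CCA should shift only the lower band. The upper band should rise with tailless sequencing reads and clear on refeeding. Then score failed recovery as a persistently high ratio of upper to total doublet signal, and repeat the end test on every hit, since a knockdown could also cause precursors to accumulate.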